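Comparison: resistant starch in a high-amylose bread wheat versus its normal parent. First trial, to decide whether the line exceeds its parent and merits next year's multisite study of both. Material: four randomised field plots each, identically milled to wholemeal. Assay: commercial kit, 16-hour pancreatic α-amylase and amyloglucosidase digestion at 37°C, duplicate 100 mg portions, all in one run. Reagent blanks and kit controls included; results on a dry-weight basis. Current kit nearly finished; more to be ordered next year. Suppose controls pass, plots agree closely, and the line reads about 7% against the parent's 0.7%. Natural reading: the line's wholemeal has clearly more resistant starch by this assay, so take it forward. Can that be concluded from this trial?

For your reading to hold, the difference has to belong to the line, reflect starch that survived digestion, and be too large for measurement error to explain.

Four randomised plots each, agreeing closely, make field position an implausible cause, and a single run removes differences between runs. Identical milling need not give identical particle sizes, since high-amylose grain may fracture differently. However, any such effect would be a property of its wholemeal under the same milling, which is what you are comparing.

Could the signal be something other than resistant starch? The line might contain more free sugar, which reagent blanks would not reveal. But this type of assay washes away soluble sugars and digested starch before dissolving and measuring the pellet. Your gap amounts to about 6 mg per 100 mg portion, and washing poor enough to leave that much glucose should also have inflated the parent and controls. Relative precision is poorer near 0.7%, but even doubling the parent's value leaves a fivefold difference.

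The point most easily taken on trust is that "resistant starch" in flour means resistant starch in food. Baking gelatinises granules and cooling allows amylose to retrograde, so bread could give quite different values and a different ratio. That would matter for a claim about bread or digestion in people, but yours concerns wholemeal by this assay, and the decision is only whether to study the line further.

Finally, next year's kit may come from another lot and read somewhat differently. That cannot affect the present run, and because both wheats will be grown and assayed again, the line will still be judged against its parent with the same reagents. Whether the advantage persists across sites is what that study will find out.

So yes, with those results you can conclude that the line's wholemeal has clearly more resistant starch than its parent's by this assay in this trial. Take it forward as planned.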